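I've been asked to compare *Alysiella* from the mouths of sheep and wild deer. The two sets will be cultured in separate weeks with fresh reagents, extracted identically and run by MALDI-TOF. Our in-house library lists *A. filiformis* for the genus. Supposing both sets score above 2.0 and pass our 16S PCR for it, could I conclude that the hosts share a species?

Cross-contamination comes to mind first, but separate handling makes it unlikely. I'm less comfortable taking an identifier into a population where nobody has established what else it recognises. Related things often share the traits we name them by. In early chick retina, a classic ganglion cell stain also marks precursors of other neurons, swelling the count. Deer could similarly harbour a sister species with much the same peaks and primer sites, and I would report one shared organism where there are two.

I only suspect this for *Alysiella*. It can happen in *Streptobacillus*, though not all labs see it: a relative with about 89% genome identity passes a sparse library's species threshold and both diagnostic PCRs, while more distant ones fail. So I could claim only a shared genus. To test for a shared species, I'll sequence *groEL*, *recA* and *gyrB* from both sets and build a bootstrapped tree with type strains. If the deer isolates branch separately, I'll calculate average nucleotide identity in both directions and keep them as "*Alysiella* sp." unless they reach 95–96% with a type strain.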